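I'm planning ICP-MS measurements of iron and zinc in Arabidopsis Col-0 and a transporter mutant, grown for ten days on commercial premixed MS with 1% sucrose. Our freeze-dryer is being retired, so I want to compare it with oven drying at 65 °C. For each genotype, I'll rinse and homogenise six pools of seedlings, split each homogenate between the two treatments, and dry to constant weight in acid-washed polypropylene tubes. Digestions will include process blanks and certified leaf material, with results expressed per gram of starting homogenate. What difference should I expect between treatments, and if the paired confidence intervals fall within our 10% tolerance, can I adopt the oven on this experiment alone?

We start with whether either metal can leave the tube. Iron and zinc in plant tissue are present as salts and complexes with negligible volatility at 65 °C or under freeze-dryer vacuum. Heating may change their oxidation state or binding, but digestion erases those differences. The oven could cost us a few percent of dry mass through respiration, or leave different residual moisture, but neither affects results expressed per gram of starting homogenate.

Could we gain enough metal to matter? MS is rich in both elements, so we can assume something like 100 µg of each per gram of dry tissue, or 5–10 µg per gram fresh. A 200 mg aliquot would then hold 1–2 µg, and a 10% error would need 100–200 ng. Acid-washed polypropylene should contribute only nanograms. A rust flake or dust from the oven could supply more, but that would appear as a shift or scatter in the paired differences, which is what we are testing. Residue drying onto the walls is recovered by ordinary quantitative digestion, and any unequal recovery would show in the same comparison.

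Medium left after rinsing could add appreciable iron, but both halves share it, just as they share biological variation between pools. Six pairs per genotype are enough if the splits are reasonably uniform: a 5% standard deviation in paired differences would give a 95% interval of about ±5%. Poor homogenisation would widen the intervals and make passing harder. The blanks and certified leaf cover digestion and measurement, and including the mutant checks the other metal levels we intend to measure.

We should therefore expect essentially no systematic difference, with a few percent of analytical scatter. If the intervals for both metals in both genotypes lie wholly within ±10%, the risk of a consequential drying bias is very small, and we can adopt the oven for these measurements on this experiment alone.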